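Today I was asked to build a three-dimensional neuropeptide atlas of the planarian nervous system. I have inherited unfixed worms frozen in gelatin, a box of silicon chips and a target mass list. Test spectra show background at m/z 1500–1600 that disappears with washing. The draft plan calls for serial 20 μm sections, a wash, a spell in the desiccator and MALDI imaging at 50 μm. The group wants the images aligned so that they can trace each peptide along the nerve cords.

My first thought was registration software, but alignment assumes that neighboring slices retain their shared anatomy. These slices are liable to crack as the wash evaporates, each in different places. I could mistake a fissure for a gap in a nerve cord, and warping cannot restore missing tissue.

Would nitrogen be better? The likely stress is capillary pressure, about twice the surface tension divided by the pore radius, and evaporation speed does not enter into it. I need to avoid the liquid surface itself, which means booking a critical point dryer.

I will do the following beside the machine.

1. I will photograph each mounted slice, wash it for 10 s in ice-cold 150 mM ammonium acetate, and follow at once with 30 s in pure isopropanol.
2. I will immerse it in the chamber in roughly 10 ml of isopropanol, enough to cover it. Keeping it wet during this move matters most.
3. I will run in bone-dry liquid CO₂ for 90 s slowly and 30 s normally, then purge for 4 min, or longer if alcohol lingers.
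4. After 4 min above 31 °C and 1200 psi, I will ease the pressure down to 550 psi and vent, maintaining warmth so that no liquid reforms.
5. I will sublime α-cyano-4-hydroxycinnamic acid to around 0.2 mg/cm², then humidify over 1 ml of 5% acetic acid for 225 s at 85 °C.

The evidence gives me no figures for crack area or peptide recovery, so a spare worm goes first. I want its background peaks gone, its known neuropeptides over the ganglia seen by nuclear staining, and little signal beyond the body. For the atlas itself, I will rephotograph every dried slice and mark any lost tissue as missing data before aligning the stack.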